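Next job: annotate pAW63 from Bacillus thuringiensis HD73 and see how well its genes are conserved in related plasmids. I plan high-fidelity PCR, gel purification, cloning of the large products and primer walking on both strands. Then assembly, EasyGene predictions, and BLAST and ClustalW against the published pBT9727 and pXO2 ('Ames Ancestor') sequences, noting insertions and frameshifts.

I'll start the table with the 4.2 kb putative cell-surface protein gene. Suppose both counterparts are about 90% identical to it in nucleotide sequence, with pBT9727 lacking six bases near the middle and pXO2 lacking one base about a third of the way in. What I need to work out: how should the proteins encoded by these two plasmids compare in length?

A ribosome translating the 4.2 kb pAW63 message reads about 1,400 codons. On the pBT9727 message, it meets a six-base gap halfway along, stays in frame and finishes two residues short. On the pXO2 message, it reads normally to about codon 467, then enters a different frame. In AT-rich Bacillus sequence, it will probably meet a stop within a few dozen codons and release the chain, however well conserved the downstream DNA is.

The missing base could instead be an error in the published sequence, in which case the ribosome would never encounter it. However, Ames Ancestor is a finished, high-quality reference. At a rough error rate of one per 100,000 bases or better, a false deletion in this gene is unlikely, whereas real frameshifts are common among plasmid genes that have diverged by 10%. Nothing described gives reason to distrust it.

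The pBT9727 protein should therefore be essentially full length, about 1,398 residues against a nominal 1,400 for pAW63. The predicted pXO2 product should be only about a third as long, roughly 470 to 500 residues, ending in a short out-of-frame tail. The table should record a two-residue in-frame deletion for pBT9727 and a frameshifted probable pseudogene for pXO2.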